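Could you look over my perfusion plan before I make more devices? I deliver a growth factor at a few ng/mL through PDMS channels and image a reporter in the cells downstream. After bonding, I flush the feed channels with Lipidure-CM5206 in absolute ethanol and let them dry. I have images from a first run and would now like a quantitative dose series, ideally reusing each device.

The detail that catches my eye is the ethanol. Applied that way, Lipidure may leave PDMS nearly as adsorptive as before, so your cells could be underdosed. Ethanol hardly swells PDMS, whereas chloroform does and probably lets the chains lodge within the surface.

I would change the solvent to one volume of ethanol and nine of chloroform, with polymer at 0.5 wt%. That takes about 7.1 mg per millilitre of solvent.

Work in a hood with glass syringes and PTFE tubing. Find a short exposure that leaves a spare device intact, then fill and clear the feed channels, avoiding the area where cells attach. Let the devices regain their shape and stop losing weight before you sterilise them and flush with buffer.

Reuse is reasonable, as this coating tolerates several rounds of ethanol washing and heat sterilisation. Support for it is narrow and rests on albumin, however. Assay your factor at the inlet and outlet at your lowest dose, and do so again after cleaning.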